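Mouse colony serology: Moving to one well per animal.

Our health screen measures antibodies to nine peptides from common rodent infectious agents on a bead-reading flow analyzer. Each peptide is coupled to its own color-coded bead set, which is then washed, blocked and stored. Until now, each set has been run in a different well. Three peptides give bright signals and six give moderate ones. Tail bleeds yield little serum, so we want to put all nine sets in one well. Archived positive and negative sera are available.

Each reading arises when serum antibodies bind peptide on a bead, remain through washing and pick up fluorescent conjugate. The analyzer identifies the bead by color and reports a median intensity for its set.

Combining peptides causes trouble when they share one surface at a fixed total. Identical neighbors become rarer, which probably prevents two-armed binding, and signal typically falls below that of the best peptide alone even with excess antigen. Moderate peptides can then lose considerable sensitivity. Findings for small mixtures differ among labs, so such coatings need their own cutoffs and a comparison with separate wells on the same sera.

Here, every bead carries just one kind of peptide, and putting other beads nearby leaves its surface unchanged. Keep all nine peptides and multiplex as usual.

1. Resuspend the stocks and combine them at the normal bead count per set. Each set needs enough events for a stable median.
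2. Include a blocked, peptide-free bead set. It reveals sera that stick to the beads themselves.
3. Add serum at the established dilution, with positive and negative controls on every plate. Unchanged conditions keep results comparable with earlier screens.
4. Incubate, wash, add conjugate and wash again according to the existing protocol. Protect the plate from light, because the dyes can bleach.
5. Read each set separately and subtract that serum's peptide-free value. Background differs from mouse to mouse.
6. Before switching, run the archived sera in both formats and verify each set's cutoff with the negatives. This routine check catches cross-reactivity, bead misclassification and handling errors.
7. Flag an animal when any peptide exceeds its cutoff, and confirm the result in the normal way. Each bead set remains a separate measurement, so the coverage supplied by the six moderate peptides should carry over.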